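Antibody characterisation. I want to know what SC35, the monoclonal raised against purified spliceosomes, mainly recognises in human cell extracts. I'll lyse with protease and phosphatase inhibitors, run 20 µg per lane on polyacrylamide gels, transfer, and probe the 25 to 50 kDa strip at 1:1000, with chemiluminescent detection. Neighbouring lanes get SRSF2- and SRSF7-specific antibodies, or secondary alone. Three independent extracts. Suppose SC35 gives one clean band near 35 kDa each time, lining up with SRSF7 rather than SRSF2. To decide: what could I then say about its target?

I could say only that, between 25 and 50 kDa, SC35 detects a band that co-migrates with SRSF7. I could not name its main target, because everything outside that strip was never probed.

This matters because the immunogen was a whole spliceosome, so the target could be any size. Many splicing proteins share phosphorylated arginine/serine repeats, and an antibody to such an epitope could bind SRSF7 while giving much more signal on a larger protein. SRRM2, a very repeat-rich speckle protein running at roughly 300 kDa, is a strong candidate. The strip would look equally clean either way, and three extracts would simply repeat the omission. Co-migration also falls short of identifying the band.

The next step is to probe full-length lanes from a gradient gel, with transfer conditions suited to very large proteins. I should then immunoprecipitate with SC35 for mass spectrometry, and deplete SRSF7, SRSF2 and any large candidate separately to see which bands disappear. Until then, SRSF7 is a plausible reactive protein and the main target remains unassigned.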